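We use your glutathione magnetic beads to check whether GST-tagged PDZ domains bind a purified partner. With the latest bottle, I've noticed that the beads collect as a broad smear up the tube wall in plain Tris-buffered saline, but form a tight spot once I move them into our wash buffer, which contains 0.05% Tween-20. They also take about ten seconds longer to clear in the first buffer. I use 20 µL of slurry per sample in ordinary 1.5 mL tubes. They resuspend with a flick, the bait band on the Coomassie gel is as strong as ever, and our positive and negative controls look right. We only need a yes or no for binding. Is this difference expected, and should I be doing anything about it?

Yes, this is expected, and nothing is wrong with your assay. Without detergent, magnetic beads tend to cling to polypropylene, so they spread along the wall and collect more slowly. Tween-20 reduces that sticking and lets them slide into a tight spot. Small differences in surface properties or storage buffer can make this more noticeable with a new bottle.

Your beads resuspend easily, capture the usual amount of bait and give the right control results, which is all you need for a yes or no answer. You can carry on as you are, with a little care at the plain TBS step:

- Give the beads the extra ten seconds, and wait until the liquid is clear before removing it.
- Pipette from the opposite wall with the tube still on the magnet, since a smear is easier to catch with the tip.
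- Add the next buffer promptly and run it over the smear, because a thin layer of beads dries quickly.

If the smear is a nuisance, add 0.05% Tween-20 to the TBS too, or simply equilibrate the beads in your wash buffer. Your PDZ interactions already tolerate it during washing. Should you ever need a step without detergent, such as before mass spectrometry, low-binding tubes usually help.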